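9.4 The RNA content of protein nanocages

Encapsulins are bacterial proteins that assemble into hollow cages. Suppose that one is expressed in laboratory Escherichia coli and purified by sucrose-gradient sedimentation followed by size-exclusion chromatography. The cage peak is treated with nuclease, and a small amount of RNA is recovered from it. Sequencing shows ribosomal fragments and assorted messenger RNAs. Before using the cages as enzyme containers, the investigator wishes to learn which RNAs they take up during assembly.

A purification collects everything that behaves like its target. Cellular complexes may sediment and elute with cages while sheltering RNA from nuclease. When cages hold little RNA, that background can supply most of the reads. Candidates must therefore be identified against the same fraction from cells without cages.

1. Grow equal numbers of producing and empty-vector cells, preferably as three independent pairs, and purify them in parallel.
2. Take the same sucrose fractions and the same elution volume from both, even where the control shows no absorbance peak. This is the decisive step. Background changes between fractions, so neither running buffer nor whole-cell RNA represents it.
3. Digest, extract and sequence identically. Record yields, since autoscaling makes traces of RNA look substantial.
4. Test the counts with edgeR. Enrichment is approximately cage counts per million (CPM) divided by control CPM. Begin with CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean cage log2 CPM above 0.5. Tighten these filters if controls yield hits against one another.
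5. Measure candidates and rRNA by RT-qPCR on equal fraction volumes, because similar proportions can hide different amounts.
6. Sequence total RNA from both cultures to see whether abundance or induction explains apparent selectivity.
7. Inspect both fractions for cellular complexes by electron microscopy, and score at least 100 cages per preparation as full, empty or indeterminate. Repurify and remeasure RNA per unit of cage protein. A steep drop suggests carryover.
8. Open the cages and test whether candidates become nuclease-sensitive. Treat the control likewise, since disruption can also expose RNA in cellular complexes.

Unenriched RNA is reported as indistinguishable from background, although nonselective capture remains possible. Evidence about this background is narrow and its carrier is uncertain, so measure it for each host and purification scheme.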